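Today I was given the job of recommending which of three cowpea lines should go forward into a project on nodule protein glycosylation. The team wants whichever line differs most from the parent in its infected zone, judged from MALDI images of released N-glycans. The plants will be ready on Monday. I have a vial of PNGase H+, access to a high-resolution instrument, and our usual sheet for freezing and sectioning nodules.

My recommendation will only mean something if the preparation yields glycans. Following our freezing sheet could leave every line blank, and I might wrongly call them alike. Proteins that are not crosslinked may wash out, or their glycans may be hidden after dehydration. I will therefore make formalin-fixed paraffin blocks.

On Monday the nodules go into 10% formalin for 24 hours, followed by a half-hour rinse in cold running water. They then need one hour in 70% ethanol and one in 80%. Next come 95% ethanol, absolute ethanol, xylene and paraffin at 60°C, each twice, for 60 and then 90 minutes. Once they are embedded, I will cut at 7 µm and put the parent and all three lines on a single indium tin oxide slide.

That slide gets an hour at 60°C, two xylene washes of three minutes, and descending ethanols to water. Retrieval takes 30 minutes of steaming in citraconic buffer around pH 3. I must remember to desiccate directly afterward. The customary water exchange belongs to PNGase F, and my enzyme is most active near pH 2.6.

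I will spray it at roughly 100 U/mL, using 25 µL/min for 15 passes, and incubate for two hours in a humid box at 37°C. The matrix is CHCA, sprayed at 7 mg/mL in 50% acetonitrile with 0.1% trifluoroacetic acid. Positive mode with 50 µm pixels should distinguish the infected zone.

Support for this route is slim and not every lab finds the same, so a parent section goes first. I will accept sodium adducts within 3 ppm and reject sialylated, off-tissue and hexose-only matches. I want to see xylosylated and core-fucosylated species, with empty cracks. A nearly blank result sends me back to fixation, retrieval and pH. If it passes, I can compare replicate nodules and choose a line.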